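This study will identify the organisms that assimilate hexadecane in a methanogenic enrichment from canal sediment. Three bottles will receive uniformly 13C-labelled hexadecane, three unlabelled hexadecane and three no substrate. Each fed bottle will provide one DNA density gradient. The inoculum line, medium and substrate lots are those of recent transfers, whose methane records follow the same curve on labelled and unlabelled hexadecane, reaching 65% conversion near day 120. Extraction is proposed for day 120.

All bottles will be harvested together on day 120.

Separate dates are needed when a culture runs late on the labelled substrate, and should be allowed for when its timing on a long-chain alkane is known only from unlabelled transfers. Fully labelled hexadecane can delay methanogenic cultures by many weeks, leaving little heavy DNA and mismatched growth stages on a common date. Here, the culture has already been grown on both substrate lots under the same conditions, and the curves coincide. Equal age should therefore mean equal conversion, and spreading the harvests would sacrifice replication for no benefit.

The work will proceed in the following order.

1. All nine bottles will be inoculated on one day and incubated together under the established conditions.

2. On day 120, methane will be measured in every bottle before it is opened. Conversion will be reported as moles of methane above the substrate-free mean, divided by 12.25 times the moles of hexadecane added.

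3. DNA will be extracted from the six fed bottles in one batch, with each bottle kept as an independent replicate.

4. Equal amounts of DNA will be centrifuged in caesium chloride. Each gradient will be fractionated, and the density and DNA content of every fraction will be recorded.

5. The 16S rRNA genes will be sequenced from fractions covering the same density range in both treatments.

6. A taxon will be considered a candidate degrader if it is consistently enriched in the heavy fractions of labelled bottles relative to the corresponding control fractions. This comparison guards against mistaking naturally dense, GC-rich DNA for labelled DNA.

Harvesting before the plateau will limit cross-feeding, although some label is still expected to reach methanogens and other partners. Their labelling will not be taken as proof that they attack the alkane.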